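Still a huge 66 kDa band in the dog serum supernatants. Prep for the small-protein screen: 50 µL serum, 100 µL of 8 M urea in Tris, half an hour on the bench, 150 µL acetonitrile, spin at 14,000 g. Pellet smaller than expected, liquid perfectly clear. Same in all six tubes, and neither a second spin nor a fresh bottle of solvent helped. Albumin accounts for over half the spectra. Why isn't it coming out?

Most likely you have too little acetonitrile, and the urea is making things worse. Your mixture is only 50% acetonitrile, whereas albumin needs about 60% to come out well, and still contains about 2.7 M urea, which helps keep it dissolved. The Tris also holds it well above its isoelectric point. The small pellet and clear liquid fit with soluble albumin, which no spin will remove.

Replace the urea buffer with water. Acetonitrile already partly unfolds carrier proteins, and added salt or buffer can bring small proteins down with the albumin.

Try three 50 µL aliquots of one serum. Run your current prep on the first, use 50 µL water and 150 µL acetonitrile (60%) in the second, and 50 µL water and 186 µL acetonitrile (65%) in the third. Vortex, bath sonicate for ten minutes at 20 °C and spin at 14,000 g for ten minutes. Dry the supernatants without heat to limit carbamylation, then compare equal serum equivalents of supernatants and pellets on a Tricine gel.

I'd bet on water with 60%, but the window is narrow and may differ in dog serum. Choose by the small bands retained as well as the albumin removed, since more solvent also precipitates some small proteins, and blot for any known scarce targets. Avoid adding TFA, which can keep albumin soluble in organic solvent.

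If you lose too much, try more water at the same final percentage. Failing that, keep the urea step to release bound proteins, dilute to about 2 M and use a 30 kDa filter. You can probably rescue your existing supernatants by adding an equal volume of acetonitrile and spinning again, though you may lose small proteins too.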